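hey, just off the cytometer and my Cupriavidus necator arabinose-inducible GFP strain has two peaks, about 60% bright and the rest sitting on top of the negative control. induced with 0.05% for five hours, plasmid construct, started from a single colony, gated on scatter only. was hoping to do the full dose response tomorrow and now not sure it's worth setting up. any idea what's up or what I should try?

My best bet is that the dark 40% have lost the plasmid. Common broad-host-range vectors can be unstable in C. necator, even from a single colony, and a peak right on the negative control fits. I'd run a small test tomorrow and hold off on the full dose response.

If you still have the culture, plate dilutions today with and without antibiotic, plus a selective plate containing arabinose, and allow two days at 30°C. Getting only about 60% as many colonies on selection points to plasmid loss. In that case, restart from the freezer, keep precultures short and use fresh antibiotic throughout. For kanamycin, 200 to 300 µg/mL is usual, as E. coli doses select poorly. If counts match but some resistant colonies never turn green, sequence their plasmid and go back to a fresh transformant.

The next possibility is uneven induction. Arabinose promoters are known for all-or-none responses in E. coli, though that depends on inducible uptake, so it may not carry over to your host. Tomorrow, split a fresh culture into 0, 0.05, 0.2 and 1% arabinose, and read it at five hours and again the next morning. If the dark peak moves into the bright one with dose or time, you just need more inducer or longer. A dark fraction that stays put or grows suggests lost or broken plasmid.

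Scatter gating also lets through debris and dead cells, which would look just as dark. Run a buffer blank at the same settings to see how much lands in your gate, and add propidium iodide to one sample, with heat-killed cells as a control.

Once most cells turn on, go ahead with the dose response, recording both the percentage positive and the median of the bright peak, because an overall mean hides the split. If plasmid loss persists, move to a vector with a par stabilisation locus or integrate the reporter.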